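Dear Student,

Several transfer RNA genes often sit side by side in a bacterial chromosome, forming a repeat longer than a short sequencing read. Assembly from such reads, if unpaired, can drop the entire array. The genome still looks nearly complete, and further sequencing of the same kind leaves the hole.

Plant biologists have a related trouble. When duplicated first exons yield two transcripts, a primer can favour the scarcer one, probably because of differences in the untranslated leaders. It then wins every clone count. The mechanisms differ, but in both cases ease of recovery determines what we see.

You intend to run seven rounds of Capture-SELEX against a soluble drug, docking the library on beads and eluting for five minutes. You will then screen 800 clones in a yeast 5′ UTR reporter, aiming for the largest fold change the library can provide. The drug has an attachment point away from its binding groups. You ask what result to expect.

Every clone you screen will have come through one sequence-sensitive step, and a large sample of a skewed pool remains skewed. Aptamers with accessible docking sequences will prosper, like the favoured transcript. Those that fold that sequence into their own structure will be washed away, leaving as little trace as the lost array. If selection succeeds, expect many moderate switches, quite possibly the same sequence repeatedly. You might mistake that plateau for the library's limit.

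The aptamers that capture rejects can include the strongest regulator. The evidence is too slight to give odds, but your goal justifies looking. Couple the drug to resin and take half the library through about ten column rounds in parallel, eluting with roughly 500 µM drug and archiving each round. Move about 600 of your assays to rounds six, eight and ten. Those pools may look dead, so inspect clones individually and retransform any that stand out.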